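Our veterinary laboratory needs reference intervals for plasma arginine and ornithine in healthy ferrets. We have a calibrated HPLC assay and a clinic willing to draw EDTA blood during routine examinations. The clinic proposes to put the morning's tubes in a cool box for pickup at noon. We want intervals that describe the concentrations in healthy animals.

Each result reflects both the animal and the tube. If arginase converts arginine at an average rate v during a wait t, measured arginine is A − vt and measured ornithine is O + vt, where A and O are the circulating values. Their sum stays roughly constant while their ratio falls.

Cooling need not make v negligible. Mouse blood can lose over four fifths of its plasma arginine in about two hours on ice. That evidence is preliminary and does not establish the rate in ferrets. Since v may differ between samples, a fixed correction is unsafe, so minimize t.

Have the clinic centrifuge each tube immediately, quick-freeze the separated plasma and note the elapsed time. Transport it frozen, store it at −80°C, and deproteinize promptly upon thawing, because plasma can retain arginase.

Before allowing noon pickup of whole blood, split several ferrets' samples between immediate separation and the longest cool-box stay. Accept the stay only if the shifts are small against the differences you need to detect. Otherwise, your intervals would partly describe the courier schedule.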